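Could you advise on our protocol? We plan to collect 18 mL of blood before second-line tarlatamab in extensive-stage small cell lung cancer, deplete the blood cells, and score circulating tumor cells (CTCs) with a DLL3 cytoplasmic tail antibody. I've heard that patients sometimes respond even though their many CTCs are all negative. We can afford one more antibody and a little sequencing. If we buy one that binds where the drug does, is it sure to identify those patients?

No, although it is the first fix I would try if a paired stain points that way. What you heard is right: tumors can respond despite abundant negative CTCs and working controls, and those cells can lack a normal tail splice variant. Chances are that this change stops the stain from binding while tarlatamab's extracellular site stays on the surface. Less likely, the sampled cells really have little DLL3 and the tumor deposits have enough to respond, in which case a new antibody would miss those patients too.

Here is how I would proceed.

1. After depleting the 18 mL draw, reserve cells for restaining and RNA, so that any follow-up uses the same pretreatment sample.

2. Fix the cells for staining in 0.5% paraformaldehyde for 10 minutes. Use the tail antibody at 0.375 μg/mL, titrating for your reagent.

3. Count cells that lack leukocyte markers and show DLL3, epithelial markers or both. Requiring epithelial staining would lose most DLL3-positive CTCs.

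4. Divide DLL3-positive CTCs by total CTCs, and call anything under 25% low. High scores predict response or stable disease, while around three quarters of low scorers progress.

5. Whenever CTCs are plentiful and negative, stain split aliquots with the tail antibody and a validated extracellular antibody, alongside positive and negative lines. Spend your antibody money here, since this shows whether the tail stain is overlooking DLL3. A validated reagent against the drug's site could serve for the next step too.

6. If only the extracellular stain is positive, sequence the transcript's tail-encoding region. Then try scoring with the drug-matched antibody, and revalidate the cutoff.

7. If neither stains, consider tissue testing when treatment depends on the answer, because DLL3 varies within tumors.

For now, keep the tail stain as your main assay and read low scores as unfavorable. Report negatives as "DLL3 cytoplasmic epitope not detected", and do not let that result alone keep anyone from tarlatamab.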